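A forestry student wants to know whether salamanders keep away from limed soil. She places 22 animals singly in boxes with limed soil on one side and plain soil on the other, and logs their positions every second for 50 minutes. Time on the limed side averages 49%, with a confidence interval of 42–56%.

**Does the interval exclude strong avoidance?**

It does so only for those 50 minutes. Resting preferences can emerge much later, so her result is inconclusive.

**Would more animals or faster logging settle it?**

No. Both would sample the same early period, when some animals have not even moved.

**What should she do?**

She should record for about 24 hours, with infrared overnight, and score every 15–60 minutes. Because this guidance comes from toads, she should plot cumulative time share on limed soil and continue if it still drifts.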